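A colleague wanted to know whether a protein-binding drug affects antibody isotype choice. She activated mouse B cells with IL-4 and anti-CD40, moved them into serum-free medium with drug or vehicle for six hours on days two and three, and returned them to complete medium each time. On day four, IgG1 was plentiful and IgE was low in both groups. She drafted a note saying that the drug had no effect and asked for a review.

Most people would first confirm that IL-4, anti-CD40 and 2-mercaptoethanol were present, then accept the healthy IgG1 as proof that the medium worked. However, serum also provides glucocorticoids, which act on B cells to promote IgE switching. Two six-hour absences lower IgE with little effect on IgG1. Her vehicle baseline was probably depressed, and a drug acting on the steroid's contribution could have been missed. She should repeat the work with steroid in the serum-free medium.

1. Divide each mouse's cells among continuous serum, unsupplemented pulses, and pulses with several doses of corticosterone or dexamethasone, starting at 100 ng/mL. Match the washes and solvent. B-27 also restores IgE, but its albumin could bind her drug.

2. Stimulate for 48 hours with 10 ng/mL IL-4 and 1 µg/mL anti-CD40. Use half those concentrations during the pulses at 48 and 72 hours, washing the cells back into serum medium with stimuli afterward.

3. At 96 hours, apply 0.1% trypsin for one minute to remove receptor-bound IgE. Quench with cold serum, fix, permeabilize and stain for both isotypes.

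4. Calculate IgE recovery as (supplemented − unsupplemented)/(continuous serum − unsupplemented), and select a dose near one. Overshoot is possible, and dexamethasone can slightly raise IgG1 and favor plasmablast-like gene expression.

5. Check the cause by pulsing cells in complete medium with a nontoxic dose of the receptor antagonist mifepristone. IgE should drop while IgG1 holds. Dexamethasone, in turn, should selectively increase epsilon germline transcripts.

6. Retest drug against vehicle with equal steroid in both. Include steroid-free wells if mechanism matters, because a drug can lower IgE by blocking the steroid's effect, as IκB kinase inhibition does.

Support for this approach comes from mouse cultures in 15% serum, so she should measure the loss in her own medium and avoid extending it to human cells or baseline IgE in animals.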